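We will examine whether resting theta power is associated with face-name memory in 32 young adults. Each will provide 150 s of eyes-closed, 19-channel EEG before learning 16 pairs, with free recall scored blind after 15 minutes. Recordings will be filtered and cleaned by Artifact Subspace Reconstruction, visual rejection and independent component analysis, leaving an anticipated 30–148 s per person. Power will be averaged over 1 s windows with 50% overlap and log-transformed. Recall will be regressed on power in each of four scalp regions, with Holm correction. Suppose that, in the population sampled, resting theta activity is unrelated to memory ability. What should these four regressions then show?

For your regressions to find something under that assumption, a step between cortex and final number would have to add variation that also tracks recall. The signal first passes through skull and scalp, which scale its amplitude differently in each person. That adds spread, but has no obvious link to remembering names.

At the electrodes, eye movements and other artifacts join it. Cleaning removes most of these, along with some real theta, particularly large bursts. If restless participants both lost more theta and attended less to the pairs, you could get a spurious slope. However, the chain needs two strong links. Even correlations of 0.3 between cleaning and measured power, and between cleaning and recall, would induce only about 0.09, half your sampling error. Drowsiness could likewise raise theta and impair learning, but it should be modest over 150 seconds in ordinarily rested young adults.

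Next, the surviving data are averaged, and here the unequal durations deserve a look. Because you average power rather than sum it, longer recordings do not give larger values. Taking the logarithm introduces a slight downward bias in shorter records, but even 30 seconds supplies up to 59 overlapping windows. The bias is roughly a percent or two at most, whereas people commonly differ twofold in theta power. Short records are therefore somewhat noisier, with no meaningful shift.

You should expect four slopes scattered around zero, with none significant after Holm correction. With 32 people, chance correlations have a standard deviation of about 0.18, so values of 0.2 or 0.3 in either direction would be unremarkable, while the strongest must reach about 0.44 to pass. The regions share signal, so their slopes may well lean the same way without that being independent confirmation. The chance of any false positive should be about 5% or less.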